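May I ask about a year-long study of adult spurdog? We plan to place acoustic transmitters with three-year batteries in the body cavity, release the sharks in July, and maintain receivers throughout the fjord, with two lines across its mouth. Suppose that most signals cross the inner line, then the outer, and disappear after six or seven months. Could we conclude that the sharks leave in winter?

Flat batteries come to mind when signals stop, but yours should have years to spare. The timing also resembles a mechanical failure, in which equipment under constant tension eases its fastenings out of the body. Trailing tags wired through spurdog muscle alone can be lost at just this interval, probably owing to drag, so year-long harnesses need their front wire in the cartilage at the base of the first dorsal spine.

That failure requires wires through the muscle, and your transmitters lie inside the body cavity, with no wires and nothing towed. Passage across both lines in order is also positive evidence of outward movement. Implant them as planned, and read those sequences as winter departures.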